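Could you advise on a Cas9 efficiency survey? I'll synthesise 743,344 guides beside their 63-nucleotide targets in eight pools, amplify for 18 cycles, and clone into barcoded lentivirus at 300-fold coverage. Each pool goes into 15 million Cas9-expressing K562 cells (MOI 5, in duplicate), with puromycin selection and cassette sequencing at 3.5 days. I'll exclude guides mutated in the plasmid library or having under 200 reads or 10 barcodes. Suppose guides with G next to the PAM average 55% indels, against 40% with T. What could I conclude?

With a library this large, the first thing to check is whether random sampling during cloning, infection, PCR and sequencing could obscure or create a difference of that size.

Each pool contains about 93,000 guides. Fifteen million cells at an MOI of 5 gives roughly 75 million integrations, or about 800 per guide in each replicate, following 300-fold cloning coverage. Neither step is a tight bottleneck. Eighteen PCR cycles will make representation somewhat uneven, but you are measuring the edited fraction within each construct, so abundance mainly affects precision.

At your cutoffs, 200 reads gives a sampling error of roughly 3.5 percentage points near 50% editing. If ten barcodes represented only ten integrations, the error would be nearer 16 points. An individual guide at that limit would be measured poorly, although most should be covered much better.

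Your comparison, however, averages over probably 100,000 or more guides in each class. Even allowing a guide-to-guide standard deviation of 30 points, including both biology and noise, the standard error of the difference is only about 0.13 points. A 15-point gap is roughly a hundred times that. Random losses also have no reason to favour edited molecules in the G class over those in the T class, so sampling cannot account for the result. You should see essentially the same gap in both replicates.

You could conclude that guides with G immediately next to the PAM, at spacer position 20, edit more efficiently on average than those with T in this assay. The advantage is 15 percentage points, or about 1.4-fold, at integrated targets in K562 cells after 3.5 days. Individual guides will overlap considerably because the rest of the sequence also matters, but favouring G over T at that position is a sound rule when choosing between otherwise comparable guides.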